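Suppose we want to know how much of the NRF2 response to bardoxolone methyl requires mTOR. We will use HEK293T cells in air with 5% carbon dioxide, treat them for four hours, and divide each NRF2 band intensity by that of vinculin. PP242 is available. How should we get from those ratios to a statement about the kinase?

Most people would compare PP242 with vehicle and assign the difference to mTOR. Consider what that difference contains.

Each ratio reflects baseline NRF2 plus any induced protein. For treatment t, therefore, define I(t) = ratio with activator − ratio without.

I(vehicle) − I(PP242) then combines the consequences of inhibiting mTOR with anything else PP242 does. One comparison cannot separate them. This matters because, in these cells, PP242 prevents drug-induced accumulation while Torin1, rapamycin, and serum and amino acid deprivation do not. Since labs differ on this, measure I for all five conditions in your own independent repeats.

If mTOR inhibition explains the loss, equally deep inhibition by another active-site drug should reproduce it. So titrate Torin1 until phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 fall at least as far as with PP242. Blots have a detection floor, so continue severalfold past it.

If I(Torin1) stays near I(vehicle) while I(PP242) collapses, report a probable off-target effect, with deeper mTORC1 inhibition not wholly excluded. If both collapse, test genetically before assigning the response to mTOR.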